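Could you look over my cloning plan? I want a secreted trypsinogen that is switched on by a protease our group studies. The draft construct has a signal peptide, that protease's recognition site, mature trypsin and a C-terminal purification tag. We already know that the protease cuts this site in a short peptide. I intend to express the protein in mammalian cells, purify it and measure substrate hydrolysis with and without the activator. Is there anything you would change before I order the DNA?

Yes, keep trypsinogen's entire acidic propeptide. Build signal peptide, propeptide, new site, mature trypsin and tag, in that order. The new cut must expose the exact mature N-terminus, and it then removes the propeptide too.

Swapping the propeptide out can lower expression and leave severalfold less activity after activation, making a good site look bad. Support for this is limited, so make your draft alongside it and compare yield and activity per milligram separately. Enterokinase can still activate the longer construct, so keep it out of your samples.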